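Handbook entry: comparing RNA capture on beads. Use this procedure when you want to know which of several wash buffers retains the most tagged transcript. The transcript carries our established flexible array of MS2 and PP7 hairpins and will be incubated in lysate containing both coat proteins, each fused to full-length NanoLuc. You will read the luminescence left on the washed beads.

1. Confirm the fusions on the plasmid maps. Hairpin spacing can extinguish signal when a rigid junction must bring two enzyme halves together. Here each coat protein carries a complete enzyme, so no halves need to meet.
2. Match RNA and lysate inputs across buffers, so that readings are comparable.
3. Include no-RNA beads, because reporter that sticks nonspecifically also glows.
4. Keep the existing array without screening spacers, since it already binds the coat proteins. Wash, read all beads in the same assay buffer and compare background-subtracted signals as usual.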